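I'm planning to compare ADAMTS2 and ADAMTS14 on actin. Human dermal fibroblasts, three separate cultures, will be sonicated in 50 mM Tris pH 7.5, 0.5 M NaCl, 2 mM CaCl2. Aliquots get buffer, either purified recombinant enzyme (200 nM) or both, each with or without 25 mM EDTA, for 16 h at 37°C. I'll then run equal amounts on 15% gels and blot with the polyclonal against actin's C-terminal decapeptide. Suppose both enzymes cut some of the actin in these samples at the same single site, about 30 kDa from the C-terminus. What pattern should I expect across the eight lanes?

Let's start with what the blot sees, which is anything still carrying actin's last ten residues. Intact actin runs at about 42 kDa. A cut 30 kDa from the C-terminus gives us a visible 30 kDa piece and an invisible N-terminal piece of about 12 kDa. A 15% gel separates the two visible species comfortably.

What else could give us that band? We have sonicated whole cells and left them warm for 16 hours without inhibitors, so their own proteases could cut actin. Neutral pH restrains many lysosomal enzymes, but the calcium could support calpains, and EDTA would block those too. EDTA sensitivity alone therefore cannot identify the enzyme. However, our buffer lane contains the same lysate and calcium for the same time. If the added enzymes did nothing, all four lanes without EDTA would look alike. To hide real cleavage, background proteolysis would have to produce a comparably strong band at the same position or destroy most of the epitope. Some faint fragments are plausible, but that much interference is less likely, and we would see it in the control.

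Could EDTA fail to stop the reaction? At 25 mM against 2 mM calcium, we have ample excess to strip the enzymes' calcium and zinc.

So, without EDTA, we expect the buffer lane to show the 42 kDa band, while ADAMTS2, ADAMTS14 and the combination each show remaining 42 kDa actin plus one band at about 30 kDa. The combination may give a stronger fragment because it contains more enzyme, but it gives no new size. All four EDTA lanes should show intact actin without the enzyme-dependent fragment, and no lane should show the 12 kDa piece. Any faint background bands should be judged against the matching buffer lane.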